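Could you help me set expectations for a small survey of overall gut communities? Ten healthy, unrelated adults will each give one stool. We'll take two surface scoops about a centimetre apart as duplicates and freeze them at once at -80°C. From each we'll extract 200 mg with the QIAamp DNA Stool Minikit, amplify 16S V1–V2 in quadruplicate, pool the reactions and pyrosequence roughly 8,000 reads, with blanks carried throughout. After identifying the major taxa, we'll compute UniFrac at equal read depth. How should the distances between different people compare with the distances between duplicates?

It helps to start from what UniFrac responds to. The unweighted form measures the fraction of phylogenetic branch length found in only one of two samples, while the weighted form reflects how reads are distributed among branches. If people had no distinctive communities, scoops from different donors would be about as far apart as scoops from one stool.

Patchiness could push you towards that result, since stool is imperfectly mixed and its surface carries mucus and food particles. To erase the contrast, though, moving one centimetre would have to replace lineages about as thoroughly as changing donor. Both scoops come from the same colon and draw on the same resident populations. Their proportions may shift and some rare members may differ, but unrelated adults differ in many of their abundant lineages too.

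Limited read depth also creates distance. At 8,000 reads, a lineage at 1% gives about 80 reads and is reliably detected, whereas one at 0.01% averages less than one read and comes and goes by chance. Together with pyrosequencing errors, this keeps unweighted distances well above zero even for identical material. It has little effect on weighted distances, and equal depth makes it broadly comparable across pairs. Reagent DNA could make samples look alike, but 200 mg of stool supplies so much bacterial template that its contribution should be negligible.

You should therefore expect distances between people to be clearly larger than those between duplicates, with the two scoops generally being each other's nearest neighbours. Unweighted UniFrac should group samples cleanly by donor despite appreciable duplicate distances. Weighted duplicate distances should usually be small, although an occasional patchy pair may overlap with the most similar donors. Your design suits the question, with the duplicates measuring local variation and technical noise together.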